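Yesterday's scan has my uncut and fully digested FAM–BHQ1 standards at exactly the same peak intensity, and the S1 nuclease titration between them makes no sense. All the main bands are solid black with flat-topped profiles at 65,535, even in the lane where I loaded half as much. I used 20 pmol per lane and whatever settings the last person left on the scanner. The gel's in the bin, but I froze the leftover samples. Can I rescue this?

Yes, the frozen samples should rescue the experiment, though that scan can't be quantified. A value of 65,535 is the ceiling of a 16-bit image, so the bands were saturated and their true intensities were never recorded. The matching peaks tell you nothing about your digestion or quenching.

Run a fresh gel with about 1 to 2 pmol per lane, diluting in formamide/EDTA and keeping some of each sample back. Include both standards and a twofold dilution series of the digest. Select the FAM channel, start at a low PMT voltage or short exposure, and adjust until the brightest band peaks around 30,000 to 45,000. Check that half the load gives half the background-subtracted band volume before you bin the gel.

Quantify product against the digest series, using integrated volumes from the raw file and summing the product bands if S1 gives a ladder. Don't be alarmed if the uncut band is still bright, since BHQ1 can lose most of its quenching during denaturing PAGE. It may well differ in brightness per mole, though, so avoid a simple ratio of cut to total signal.

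The one catch is whether the leftovers were stopped. If they already contain excess EDTA and formamide, go ahead. Otherwise, add stop mix as they thaw, and repeat the titration if they sat unstopped before freezing, because S1 will have kept cutting.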